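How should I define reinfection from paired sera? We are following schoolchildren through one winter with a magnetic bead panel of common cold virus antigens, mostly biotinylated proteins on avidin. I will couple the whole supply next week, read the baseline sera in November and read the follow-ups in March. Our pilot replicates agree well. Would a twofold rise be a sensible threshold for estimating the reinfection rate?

Any threshold depends on the beads behaving identically in March. Refrigerated beads, particularly those carrying biotinylated antigens, can drift upward or downward within weeks, creating or hiding apparent reinfections. Divide yours into single-run tubes immediately after coupling and blocking, and freeze them at −80°C in ordinary storage buffer. They tolerate one thaw, but do not refreeze them. Check frozen against refrigerated beads after 24 hours with a positive serum titration. Long-term evidence is thin, so follow each antigen with freshly thawed control serum on every plate, then set your threshold above that variation.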